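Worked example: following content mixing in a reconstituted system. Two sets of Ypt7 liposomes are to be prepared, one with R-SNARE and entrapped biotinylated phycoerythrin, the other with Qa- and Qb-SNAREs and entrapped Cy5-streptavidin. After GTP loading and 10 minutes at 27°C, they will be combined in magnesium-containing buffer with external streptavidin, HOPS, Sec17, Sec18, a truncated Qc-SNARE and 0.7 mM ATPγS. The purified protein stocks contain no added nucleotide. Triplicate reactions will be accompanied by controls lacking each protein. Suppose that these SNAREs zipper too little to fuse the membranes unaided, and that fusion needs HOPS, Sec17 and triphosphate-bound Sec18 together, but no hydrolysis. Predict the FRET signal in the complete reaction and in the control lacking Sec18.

FRET arises when biotinylated phycoerythrin meets Cy5-streptavidin inside fused liposomes. The complete reaction contains HOPS, Sec17 and Sec18, and ATPγS with magnesium supplies a triphosphate ligand that is hydrolysed very slowly. Since hydrolysis is unnecessary, the stated requirements are met.

One question is whether ATPγS might merely protect trace ATP, which would then be the real activator. The stocks contain no added nucleotide, so ATP carried on purified proteins would be at most roughly micromolar, against 700 µM analogue. To suppress hydrolysis, ATPγS would have to occupy Sec18's nucleotide sites, which itself produces the triphosphate-bound state. Trace ATP is therefore an unlikely explanation, and would not change the predicted signal anyway. GTP carried over from Ypt7 loading is present in both reactions and cannot replace missing Sec18.

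Another question is whether background really cancels between the two reactions. Sec18 acting with Sec17 might cause extra leakage that the control would not share. However, external streptavidin captures escaped biotinylated phycoerythrin before it can bind the labelled partner. Leakage would mimic fusion only if this competitor were exhausted, which is unlikely at the usual large excess. Tethering alone leaves the reporters separated by two membranes and gives no appreciable transfer.

The complete reaction should therefore show a clear, time-dependent rise in FRET that levels off as fusion-competent liposomes are used up. The control lacking Sec18 should remain at or near baseline, because its liposomes can tether and form partly zippered complexes but cannot mix their contents.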